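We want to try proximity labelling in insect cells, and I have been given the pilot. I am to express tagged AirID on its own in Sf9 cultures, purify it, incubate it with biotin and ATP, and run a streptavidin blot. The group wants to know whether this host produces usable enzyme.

I can't let an empty lane rule out this host. Unfused AirID from bacteria or wheat extract works without visibly labelling itself, and Sf9 material may do likewise. Beside the enzyme-only tube, I'll run one containing a differently sized, unbiotinylated AviTag protein, plus that substrate without enzyme. All get biotin, ATP and magnesium, with samples before and after. I'll trust self-labelling only if enzyme alone gains biotin. If just the substrate does, with a clean control, I have catalysis. Then I'll keep the preparation and test proximity with a bait fusion and known partner.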